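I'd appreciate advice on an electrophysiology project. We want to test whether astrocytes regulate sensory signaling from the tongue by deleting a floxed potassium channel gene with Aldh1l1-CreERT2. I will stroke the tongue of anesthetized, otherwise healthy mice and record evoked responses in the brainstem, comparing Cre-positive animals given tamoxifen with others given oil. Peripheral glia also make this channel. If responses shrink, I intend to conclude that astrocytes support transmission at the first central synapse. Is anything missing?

A smaller response could originate in the nerve, before the signal ever reaches an astrocyte. Aldh1l1-CreERT2 can reduce a floxed gene's protein in tongue nerves, with Schwann cell recombination the probable cause. The known case is Cav2 in tongues with tumors, using Cyagen's C001288 line, which gives you reason to check your channel before assuming normal input.

First, make your main control Cre-negative floxed littermates on the same tamoxifen schedule. Oil controls leave drug and deletion confounded.

Next, stain tongue from both induced groups for the channel alongside Schwann cell and axonal markers. Loss restricted to Schwann cells means you should count them as targeted. With no change, or with axonal signal falling as well, verify brain induction and score a Cre reporter in SOX10-positive cells or test nerve DNA for the deleted allele.

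Even normal nerves would leave ganglionic glia as candidates. To place the effect at the synapse, try deleting the gene locally in brainstem astrocytes. Until then, report altered responses as a consequence of channel deletion across Aldh1l1-expressing cells.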